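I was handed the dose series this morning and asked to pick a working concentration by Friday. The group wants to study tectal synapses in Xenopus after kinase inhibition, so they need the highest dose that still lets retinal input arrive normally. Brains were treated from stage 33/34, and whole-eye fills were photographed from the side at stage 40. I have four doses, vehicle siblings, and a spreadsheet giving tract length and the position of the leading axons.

A filled tract's length and leading edge are set by whichever axons get farthest. A dose could stop many axons at the mid-diencephalic turn without changing either column. If I chose it, we might later blame synapses for input that never arrived.

So I need a measure of how much tract survives the turn. I'll settle landmarks, edges and the search limit on vehicle brains, then hide the doses. For each good fill, innervated tectum or not, I'll take the widest perpendicular span past the turn and divide it by the span at the turn. Complete stops get zero, and tracts falling short of the turn get their own count.

I expect vehicle values around 1. My candidate is the highest dose that stays with its siblings and shows no shortening or misrouting. I'll read the raw widths too, since fanning beyond the turn could conceal a loss. Where ratios drop, I'll look for tips collected at the bend. Width is only a rough guide to axon number, so I'll confirm my choice in another clutch.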